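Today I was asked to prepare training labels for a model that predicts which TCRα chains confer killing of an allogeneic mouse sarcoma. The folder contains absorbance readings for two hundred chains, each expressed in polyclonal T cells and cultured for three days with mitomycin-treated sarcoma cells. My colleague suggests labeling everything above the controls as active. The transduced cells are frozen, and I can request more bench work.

These absorbances rise when T cells multiply, but cells can kill sarcoma without multiplying detectably. I could therefore teach the model that about half the killers are inactive. I will request parallel proliferation assays against sarcoma and splenocytes of its MHC haplotype, then send chains passing either into a killing assay. Only those that outkill control T cells and spare a syngeneic tumor get an active label. My estimate has little evidence behind it, so I will also have some double negatives tested, and label untested chains as unknown.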